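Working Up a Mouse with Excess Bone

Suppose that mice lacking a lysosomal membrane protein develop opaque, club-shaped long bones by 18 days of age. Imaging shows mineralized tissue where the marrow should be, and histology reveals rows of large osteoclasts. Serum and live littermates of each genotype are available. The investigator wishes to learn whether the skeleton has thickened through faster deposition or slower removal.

Most investigators would first measure serum CTX, perhaps dividing it by TRAcP 5b. Yet CTX can be two to three times normal in such animals despite almost inactive osteoclasts, and the underlying fault may also suppress TRAP secretion, making the quotient unreliable.

The decision rests on culture. Because bone has replaced the marrow, raise osteoclasts from mutant and littermate spleens on bone slices with M-CSF and RANKL. Divide excavated area by osteoclast number for each mouse. When cells form but the mutant/littermate confidence interval falls below a predetermined margin, removal is defective regardless of serum values.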